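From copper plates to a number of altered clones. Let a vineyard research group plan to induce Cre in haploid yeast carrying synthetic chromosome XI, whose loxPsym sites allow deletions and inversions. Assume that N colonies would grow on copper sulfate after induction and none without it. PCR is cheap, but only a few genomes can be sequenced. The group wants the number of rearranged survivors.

Estimate it as N[p + (1 − p)q], measuring p and q by genotyping.

Using N alone assumes that every survivor is rearranged. That assumption fails in synthetic XII haploids on 8% ethanol after daughter-specific Cre induction, where many survivors have no detectable change despite a blank control. Copper and chromosome XI might behave differently, but similar behavior would make N a large overestimate.

Take about 20 random survivors and retest them beside the parent, tightening selection if tolerance disappears. PCR across loxPsym sites divides them into a changed fraction p and a remainder 1 − p. Because PCR misses some events, sequence several random members of that remainder. If a fraction q is rearranged, the missed share of all survivors is (1 − p)q. The two shares do not overlap, so add them and multiply by N.

A high q calls for a better PCR panel. If both fractions are low, first try selecting on copper together with a heritable reporter of Cre activity. Report the estimate with counts and uncertainty, and genotype every clone retained.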